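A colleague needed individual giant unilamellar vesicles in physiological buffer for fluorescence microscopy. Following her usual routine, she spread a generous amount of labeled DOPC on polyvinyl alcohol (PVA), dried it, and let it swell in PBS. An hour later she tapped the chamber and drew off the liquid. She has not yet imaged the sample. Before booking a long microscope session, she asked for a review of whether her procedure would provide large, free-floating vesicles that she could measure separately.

This sample is likely to contain dense clusters, which will appear as bunches of touching fluorescent rings. Her routine suits low-salt buffer, where vesicles close into separate spheres that a tap sets free. In PBS they still become large, but they stand shoulder to shoulder as hemispheres attached to the PVA, and tapping brings them off together.

The essential corrections are to deposit less lipid and to replace tapping with gentle pipetting. She should not try to rescue the batch by sonication, because a few seconds are enough to produce smaller vesicles with internal tubules and adhering debris.

For the repeat, she should spin coat 5% PVA, of molecular weight near 145,000, onto plasma-cleaned glass and give it 30 minutes at 50°C. She should then distribute just 5 µl of 1 mg/ml labeled lipid uniformly over a circle 22 mm wide. That is about 1.3 µg/cm². For another area, multiplying the square centimeters by 1.3 and dividing by the stock concentration in mg/ml gives the microliters required.

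The film needs two hours or more under vacuum, followed by about an hour in 1 ml of PBS at room temperature. Looking first at the film and then a few micrometers above it will show whether the growth consists of packed domes or distinct spheres.

To harvest, she should slowly draw up and expel 200 µl of buffer just over the film, keeping the chamber still. A cut tip then carries the suspension to a chamber pretreated with 3 mg/ml beta-casein for five minutes to prevent rupture on the glass.

The transferred sample is the real test, and it should show isolated vesicles of roughly 10–100 µm with no visible flaws. The suggested load is supported only by qualitative DOPC imaging, with no measured yield, so it may need adjusting. Persistent clusters call for still less lipid and fewer bumps. Undersized vesicles or tubules call for a lighter hand.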